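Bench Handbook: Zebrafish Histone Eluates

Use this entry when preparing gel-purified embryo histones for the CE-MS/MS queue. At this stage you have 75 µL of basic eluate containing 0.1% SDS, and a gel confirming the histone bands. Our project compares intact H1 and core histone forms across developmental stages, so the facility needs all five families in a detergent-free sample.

1. Add 25 µL of 100% (w/v) trichloroacetic acid, because about 25% retains H1 in a redissolvable pellet. Avoid acetone precipitation, which risks undetectable H1 and +98 Da artifacts even when done cold or quickly.
2. Ice for 30 minutes, then spin (10,000 × g, 10 minutes, 4 °C) to collect the protein.
3. Rinse twice with cold acetone, which should be safer after acidification.
4. Dry completely, so acetone never meets basic buffer.
5. Check a processed standard against its input for H1 and artifacts, since validation remains limited.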